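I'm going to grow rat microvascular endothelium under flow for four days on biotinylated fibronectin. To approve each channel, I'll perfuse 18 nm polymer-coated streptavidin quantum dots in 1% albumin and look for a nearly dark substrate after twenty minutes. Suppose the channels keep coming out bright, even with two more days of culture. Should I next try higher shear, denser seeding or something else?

Your acceptance test assumes that a big object can get past a barrier only through a defect. Whenever the object can also travel through the intact material, good barriers fail such a test, and closing their gaps does little to help.

Here the gaps are junctions, and the intact material is the cells themselves, which these dots appear to cross. Their amphiphilic coating may be the reason, though that's unproven. You could spend weeks adjusting the culture and discard healthy monolayers all along.

Change the tracer first. Being larger makes a probe predictably slower only when it takes the same path, and in resting cultures like yours the dots can show about four times the apparent permeability of albumin-sized avidin.

Overlay a bright channel's signal on cell outlines and nuclei. A diffuse glow that spares the nuclei points to the cell bodies, although it can't distinguish dots that crossed from dots still inside. Then judge the junctions with FITC-avidin and phycoerythrin-NeutrAvidin, each at about 0.1 µM in 1% albumin, flushing and imaging every two minutes for twenty minutes. As rough guides, expect 3 × 10⁻⁶ and 1 × 10⁻⁶ cm/s respectively, with faint deposits. Revisit shear or seeding only if the proteins also indicate a leak.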